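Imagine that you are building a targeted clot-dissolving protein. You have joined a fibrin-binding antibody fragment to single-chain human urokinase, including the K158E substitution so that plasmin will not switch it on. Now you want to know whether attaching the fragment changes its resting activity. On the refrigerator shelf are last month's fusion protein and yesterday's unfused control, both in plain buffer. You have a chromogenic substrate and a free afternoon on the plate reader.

Most of you would run them side by side and credit any difference to the antibody fragment. But you would also be comparing their ages. Blocking plasmin does not make that bond uncuttable. Urokinase seems able to cut after glutamate 158 itself, and a month in the refrigerator can raise activity severalfold. Your supposedly livelier zymogen might just contain a little two-chain enzyme.

So make both proteins again. As soon as dialysis ends, put them in phosphate-buffered saline, pH 7.4, with 10 mM benzamidine, which reversibly blocks the active site. When you are ready to measure, pass an aliquot of each through a size exclusion column into buffer without inhibitor. Skip that column and your rates will read low. Then go directly to the reader, with a blank and a two-chain standard, and throw away whatever remains.

How sure are we? The case rests on small rate changes and mass spectrometry, and we cannot assume a month of protection. Measure each protein fresh, keep measuring as it ages, and remake it if the increase exceeds your replicate scatter.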